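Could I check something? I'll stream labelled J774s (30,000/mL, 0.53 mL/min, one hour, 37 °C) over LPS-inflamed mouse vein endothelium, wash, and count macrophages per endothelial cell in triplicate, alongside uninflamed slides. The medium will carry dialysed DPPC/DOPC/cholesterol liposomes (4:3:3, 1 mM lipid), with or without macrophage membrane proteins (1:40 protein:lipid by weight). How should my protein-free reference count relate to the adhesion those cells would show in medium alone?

I'm asking what a bare liposome could do to either cell in an hour. These are neutral phosphatidylcholine and cholesterol vesicles, with no selectin ligands or integrins to compete for adhesion sites. At 1 mM they occupy roughly a few tenths of a percent of the volume, so they should barely change the shear.

Could that dose injure cells and mimic blocking? It is roughly 0.65 mg/mL of well-tolerated lipid, dialysis removes residual solvent, and the 30% cholesterol limits their tendency to strip cholesterol from membranes. To halve adhesion, they would have to disable a large share of the macrophages or visibly disturb the monolayer, which I think unlikely in this time. Endothelial loss would also show in your cell counts.

I also wonder about uptake, since J774s will ingest some lipid while waiting in the reservoir. Neutral vesicles are taken up fairly slowly, though, so I'd expect a small effect at most.

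I'd therefore expect your protein-free count to be close to that in medium alone, perhaps slightly lower, and well above the uninflamed count. It is the right reference for the proteins' contribution. To report inhibition relative to untreated cells, add inflamed slides receiving the same volume of dialysis buffer.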